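How much can be lost before a test notices?

Immunologists check that drug-treated dendritic cells can still display antigen by adding ready-made peptide and measuring T cell responses. Chloroquine can lower the display molecule, MHC-I, yet pass this check, probably because plentiful peptide drives T cells to their limit anyway.

Embryologists block β-catenin production in sea urchins to learn which genes need it. If the block begins shortly after fertilization, the brief production already completed still activates skeleton-forming genes, which then seem independent of it.

Both outcomes are satisfied by a remainder. Apply this to the following problem.

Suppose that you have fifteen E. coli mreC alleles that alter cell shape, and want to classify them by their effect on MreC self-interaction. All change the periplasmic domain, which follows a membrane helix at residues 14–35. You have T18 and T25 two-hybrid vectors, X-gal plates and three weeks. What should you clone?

Calling an allele normal from a blue spot also relies on an outcome that leftover activity may satisfy.

| Case | What is reduced | What conceals it |
|---|---|---|
| Dendritic cell | MHC-I | Probably excess peptide |
| Embryo | β-catenin production | Protein made before the block |
| Full-length MreC | Self-interaction | Possibly membrane crowding or bridging partners |

Cloning the whole gene preserves topology, but could put all fifteen alleles in the normal class. The cases share no mechanism, and the remedy here involves location, where the others involve dose or timing.

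Remove the anchor and express the domain in the cytoplasm. Clone residues 33–367 with N-terminal T18 or T25 and no signal peptide, placing each mutation in both. Spot overnight at 30°C on 40 µg/mL X-gal and 100 µM IPTG, requiring a strong wild-type signal over empty vectors. Classify from these spots, after immunoblotting to confirm that pale mutants still contain the fusions.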